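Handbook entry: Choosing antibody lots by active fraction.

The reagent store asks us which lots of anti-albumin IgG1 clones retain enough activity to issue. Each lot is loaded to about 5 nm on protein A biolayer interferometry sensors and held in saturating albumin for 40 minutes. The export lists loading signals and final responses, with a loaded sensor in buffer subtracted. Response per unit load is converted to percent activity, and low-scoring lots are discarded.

These scores come from long, concentrated antigen exposures of noncovalently captured antibody. Certain antibodies detach from protein A faster when occupied, so a good lot can score as inactive despite a stable reference.

1. Dip equally loaded sensors into saturating albumin, unrelated protein, and buffer, and expose an unrelated antibody to albumin. These controls separate specific loss from drift and nonspecific effects.
2. Record for up to two hours, because binding balanced by shedding temporarily resembles saturation.
3. Compare unsubtracted slopes. An albumin-specific decline steeper than the reference indicates release, even if the trace remains above it.
4. Score affected clones on covalently coupled amine-reactive sensors, against a known good lot coupled identically. Buffer subtraction cannot rescue the capture scores, since shedding a tenth of the load removes about 0.5 nm unnoticed.
5. Confirm that capture and covalent curve shapes and constants agree before discarding anything on a capture score, because any depressed plateau becomes an understated activity.
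6. Check every clone. A shared constant region does not predict release, and its prevalence is unknown.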